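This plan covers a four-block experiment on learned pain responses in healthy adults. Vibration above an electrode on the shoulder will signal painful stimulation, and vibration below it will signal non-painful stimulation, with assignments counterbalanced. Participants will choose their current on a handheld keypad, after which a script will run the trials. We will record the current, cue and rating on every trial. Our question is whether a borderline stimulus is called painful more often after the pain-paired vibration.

The main design risk is that the borderline stimulus will hurt on most trials. A self-chosen level can feel considerably stronger when a script delivers it among painful trains. Even with a subthreshold target and a shortened train, around three quarters of tests may hurt, because a few rating points carry many responses across threshold. We will proceed as follows.

1. Ratings will run from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain).

2. During calibration, vibration at a neutral site will accompany each train. Participants will adjust five pulses, each lasting 0.5 ms and separated by 5 ms, to −5 or lower.

3. At that current, non-painful trials will initially use one pulse, painful trials seven and test trials three.

4. Before the main experiment, we will pilot with scripted tests scattered unpredictably among conditioning trials. This is the decisive check. We will calculate the fraction rated above zero for each cue and seek an average near 50%.

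5. If that average is too high, we will move to two pulses or a target of −10. These options have not been validated, so we will repeat the pilot and add pulses to the painful train if it no longer hurts.

6. Participants will recalibrate between blocks, and both cues will always share one test stimulus. Recalibration addresses drift but does not eliminate the bias.

7. We will tabulate current, mean ratings and fraction painful by block. Increasing current alone will not count as evidence that trials hurt less. If ratings increase with it, we will flag possible overcorrection.

8. The primary outcome will be each participant's fraction painful after the pain-paired cue minus that after the safe cue, summarized as a mean with a confidence interval. Departure from 50% will not measure conditioning, since it also reflects calibration.

The supporting evidence is limited, comes mainly from healthy young women, and does not separate control, predictability and sensitization. We will therefore size the correction locally, without assuming that it transfers to patients, staircases or other pulse timings.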